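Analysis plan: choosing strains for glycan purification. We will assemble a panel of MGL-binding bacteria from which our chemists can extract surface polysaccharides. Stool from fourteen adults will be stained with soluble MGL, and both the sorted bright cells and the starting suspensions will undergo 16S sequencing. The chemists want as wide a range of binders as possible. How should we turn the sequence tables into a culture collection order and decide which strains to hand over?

The order will draw on two lists. Variants detected in the starting stool will be ranked by enrichment. Variants undetected there will receive no score, since they lack a measured denominator, but will be listed separately if they recur in bright fractions across donors. Routine filtering would delete this second list and could cost the chemists useful strains. In fecal MGL sorts, such variants can match specific binders even when they look like contaminants.

We will order every species matching each chosen variant, whatever its habitat, because one sequence can match both a binder and a non-binder. Pure cultures will be stained with MGL at 25 µg/mL and across 0–50 µg/mL in buffer containing 2 mM CaCl₂, then read by flow cytometry. Binding must be blocked by 100 mM GalNAc and, in a separate tube, by 10 mM EGTA.

Each result will describe the purchased strain as grown, without implying that it was in the sort or inhabits a donor. Strains passing both blocks will go to the chemists with their growth conditions, whichever list they came from.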